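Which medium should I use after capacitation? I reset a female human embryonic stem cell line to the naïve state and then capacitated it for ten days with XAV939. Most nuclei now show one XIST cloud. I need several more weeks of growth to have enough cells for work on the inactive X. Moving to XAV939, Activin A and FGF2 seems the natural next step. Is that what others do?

Those clouds appear because resetting reactivates the X chromosomes and capacitation lets the cells silence one afresh. That silencing can erode during expansion, so grow the cells in E8. Your proposed medium, XAF, continues Wnt inhibition but does not protect the inactive X. XIST can disappear in it within about seven weeks, while persisting in E8. The reason is unknown.

Freeze some cells now, and save RNA and fixed coverslips. Plate the rest in E8 on Geltrex in 5% oxygen, and feed daily. Compare XIST with your saved RNA by qPCR every few passages.

At the start, near three weeks and at harvest, combine H3K27me3 staining with RNA-FISH for XIST and XACT. Overlapping XIST and H3K27me3 mark an inactive X, while loss of both with biallelic XACT marks erosion. Two XACT spots alone are insufficient, since a newly silenced X can retain XACT.

Harvest early, because E8 cultures eventually erode too. This advice rests on one line, so check yours by splitting a batch between the media and counting eroded nuclei over time.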